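Things found at a structure are easily taken to be part of it. Under the gentle flow used to grow bacterial biofilms, unattached cells linger and are imaged with the attached ones. A poorly adhering strain therefore seems better than it is, unless the chamber is flushed first.

Similarly, loose pigment travels with purified photosynthetic complexes and absorbs light alongside their integral pigments. Unequal carryover can masquerade as a mutation's effect until both samples are purified again. Neither instrument can tell what belongs from what came along.

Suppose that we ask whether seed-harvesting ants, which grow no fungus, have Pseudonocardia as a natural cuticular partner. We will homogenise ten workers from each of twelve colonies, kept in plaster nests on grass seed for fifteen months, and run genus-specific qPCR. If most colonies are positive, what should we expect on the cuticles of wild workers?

The assay merges sources that the question distinguishes.

- Native surface bacteria match the anchored biofilm and integral pigments.
- Gut bacteria match the lingering cells, included because they are nearby.
- Laboratory colonists match the pigment carryover, a product of handling. They may be truly attached, though, so cleaning is no cure.

Wild cuticles could therefore carry much less, or none, and the supposed partnership could be false.

This needs testing in harvesters, but fungus-farming ants give reason for doubt. Some acquire cuticular Pseudonocardia in captivity while lacking it outdoors, so the strain fidelity of Acromyrmex can't be generalised. Others carry a nearly identical form in the gut instead. Preserve young workers and foragers from several wild harvester nests at collection, and assay dissected cuticle and gut separately. Base the claim on those cuticles, and resample the same colonies after captivity to test for acquisition.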